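Read hastily, a spectrum of the brain pigment neuromelanin exaggerates its protein and aromatic content. The pigment barely dissolves, so traces of loosely clinging compounds loom large in the first extract. Extract again, and their peaks fade.

Cell microscopists face something similar. A probe reporting tension in a cell's underside reads high around the outline, probably because the upper membrane enters the picture there. Both instruments credit their target with a bystander's signal.

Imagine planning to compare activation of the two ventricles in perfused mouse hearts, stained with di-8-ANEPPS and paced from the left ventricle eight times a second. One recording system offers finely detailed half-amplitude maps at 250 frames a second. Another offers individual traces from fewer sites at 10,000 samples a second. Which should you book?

Here the bystander is probably the septum, the partition lying behind the thin right wall, much as one membrane lies above another. Voltage upstrokes over that wall often jump and then climb slowly. The extra climb puts the halfway point about 2 ms late, enough to invent a conduction delay. At 250 frames a second, the whole rise occupies one or two samples, concealing the warning shape.

Book the faster system. Inspect its traces with minimal filtering, and mark those with two phases. Then time every site by the peak of its derivative, the moment of steepest initial rise. This cuts the error roughly in half, so report both timings, and seek electrode confirmation before interpreting a lag of 1–2 ms.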